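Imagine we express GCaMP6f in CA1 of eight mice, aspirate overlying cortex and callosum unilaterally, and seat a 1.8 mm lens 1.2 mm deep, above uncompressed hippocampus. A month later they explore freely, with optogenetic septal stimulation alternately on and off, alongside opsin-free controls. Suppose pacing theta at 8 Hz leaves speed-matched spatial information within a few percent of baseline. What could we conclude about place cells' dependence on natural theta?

Picture what a CA1 pyramidal cell goes through. On surgery day, the cortex and callosum above it disappear, and it sits through days of swelling and inflammation. Could that leave it with abnormal theta before you ever stimulate? Its septal input arrives through the fimbria and fornix, and its CA3 and entorhinal inputs also lie outside the aspirated tissue. The lens is not compressing it, the other hemisphere is untouched, and it has a month to recover. To undermine your result, surgery would have to disrupt theta so badly that little natural rhythm remained to replace. Modest local changes are plausible, but that degree of damage is unlikely, and the cell has the same implant during both on and off periods.

On recording day, the mouse is handled, settles and starts exploring. The cell receives theta whose frequency shifts with running speed and varies from cycle to cycle. When the light comes on, that becomes a regular 8 Hz beat, while landmarks and self-motion still tell the cell where it is. A change in running could alter its apparent spatial information, but speed matching addresses that, and the opsin-free mice cover light and heating. I take pacing to mean that the hippocampal field potential actually follows the stimulus.

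As the mouse crosses the place field, the cell fires bursts that GCaMP6f blurs over hundreds of milliseconds. Its spikes could therefore shift within a theta cycle without your seeing it, which limits the scope of the claim but leaves the spatial measurement sound.

You could reasonably conclude that CA1 spatial information, as measured by calcium imaging during this exploration, does not require theta's natural variation in frequency and timing. Since the cells still receive a theta rhythm, this would not show that theta itself is dispensable, or that phase precession, sequences and memory are preserved.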